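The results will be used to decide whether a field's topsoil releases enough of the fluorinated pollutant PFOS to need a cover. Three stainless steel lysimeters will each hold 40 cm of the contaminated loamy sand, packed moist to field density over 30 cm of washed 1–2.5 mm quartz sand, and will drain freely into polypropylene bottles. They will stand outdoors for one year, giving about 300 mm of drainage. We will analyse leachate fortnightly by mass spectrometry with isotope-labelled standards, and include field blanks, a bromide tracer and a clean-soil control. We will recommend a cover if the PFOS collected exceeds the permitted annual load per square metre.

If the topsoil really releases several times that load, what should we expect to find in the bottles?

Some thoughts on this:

Anything leaving the topsoil must cross 30 cm of sand before we can measure it. Fine soil over coarse sand forms a capillary barrier, making drainage intermittent, but with 300 mm collected, water is evidently getting through. Losses to steel and polypropylene should be small beside a load several times the limit. Washed quartz should also bind little PFOS, since both are negatively charged and there is almost no organic matter.

However, freely draining coarse sand holds mostly air, with water moving in films around the grains. PFOS is a strong surfactant and accumulates at air-water interfaces, so this initially clean layer can keep removing it from the passing water until those interfaces equilibrate.

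We can estimate how much that matters. Grains around 1.7 mm across provide about 20 square centimetres of surface per cubic centimetre of bed. The water films will have a comparable area, perhaps several times more with grain roughness. Taking an interfacial partition coefficient of roughly 0.05 cm for dilute PFOS, each cubic centimetre of bed holds as much as one to several millilitres of leachate. Across 30 cm, breakthrough then needs about 300 mm to over a metre of drainage, which is our whole year or longer. Meanwhile, at 5% water content, bromide crosses the sand in only about 15 mm, so its recovery would look reassuring. Neither blanks nor labelled standards would reveal the retention. Fingered flow or very high concentrations could shorten the delay, but we cannot rely on either.

We should expect little PFOS in the early bottles, perhaps rising later, and an annual total that could fall below the limit despite a true exceedance. Substantial under-collection seems likely, although its size is uncertain. At the end of the year, we should extract the full depth of quartz sand with methanol and add that PFOS to the amount collected before deciding. Low values in the bottles alone would not justify leaving the field uncovered.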